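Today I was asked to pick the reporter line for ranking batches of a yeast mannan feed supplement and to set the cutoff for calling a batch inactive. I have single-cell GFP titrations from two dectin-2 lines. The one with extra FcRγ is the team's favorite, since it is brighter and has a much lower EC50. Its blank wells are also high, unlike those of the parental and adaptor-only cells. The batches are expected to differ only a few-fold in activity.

I should choose the line that best separates doses, and find out what drives the blank before fixing a cutoff. The favorite is probably responding to high-mannose glycans in its own culture. If so, its blank is already stimulated, and I can't assume it is a fixed offset.

I'll give it 48 hours in 25 mM mannose, alongside 25 mM galactose and normal medium, then read GFP after a 16-hour mock stimulation. The long wait lets stored GFP fade. A fall unique to mannose, with dectin-1 responses preserved, would support self-recognition. I need that check because the mechanism has little validation across lines. Cutoffs should then come from matched blanks in each run, without mannose, which would also compete with our samples.

For ranking, a low EC50 is little help if neighboring doses overlap. Sensitization can actually cost information. I'll bin each titration and maximize H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, using H = −Σp log₂p. After subsampling at several sizes N, I'll take the intercept against 1/N. The higher-capacity line gets my provisional vote, provided it responds across our batches' range.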